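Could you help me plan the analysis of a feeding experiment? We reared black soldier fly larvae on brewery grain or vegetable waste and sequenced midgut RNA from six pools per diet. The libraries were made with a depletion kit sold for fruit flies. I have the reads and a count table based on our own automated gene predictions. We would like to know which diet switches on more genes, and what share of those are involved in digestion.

Begin by checking whether your gene predictions include ribosomal DNA. A kit designed for another insect may leave variable amounts of rRNA. Any rDNA models would then move together, survive ordinary statistical filters and exaggerate one diet's total while diluting its digestive percentage. Soybean's Wm82.a2 annotation has dozens of such models, though I cannot say whether yours does.

1. Compare every predicted transcript with nuclear and mitochondrial rRNAs, regardless of its label. Flag hits near or above 90% identity over 100 bases, inspecting the doubtful ones.
2. Divide rRNA-matching reads by total reads for each pool, counting no read twice. Graph this by diet and preparation batch.
3. Take the flagged models out before normalizing and testing. Leave ribosomal protein genes in as their own group.
4. Give each diet's total with and without the flagged models, and calculate digestive percentages from the cleaned lists.
5. Question any remaining gene that follows the rRNA fraction within a diet.

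This plan is a reasoned precaution without formal testing. If step 1 finds nothing, expect little effect.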